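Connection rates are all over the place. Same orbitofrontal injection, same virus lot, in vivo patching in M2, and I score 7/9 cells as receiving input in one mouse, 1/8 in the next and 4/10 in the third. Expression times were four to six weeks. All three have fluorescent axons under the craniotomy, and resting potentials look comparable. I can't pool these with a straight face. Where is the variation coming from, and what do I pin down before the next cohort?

My best bet for a real difference is how much opsin reaches the patch of M2 you record from, but sampling noise could explain a lot. With eight to ten cells, each estimate is uncertain by roughly 25 to 30 percentage points. Your counts give a heterogeneity p of around 0.03, which is suggestive, though thin for three mice compared after the fact.

I'd check these in order.

- Injection placement and spread may differ. Neighbouring orbitofrontal subdivisions project differently, and visible axons can hide severalfold differences in density. Image all three brains with identical settings, map the injection cores and quantify axons at the recording depth. Look for labelled somata in M2 too, since virus along the track could inflate the 7/9. Responses starting within about a millisecond suggest the patched cell itself expresses opsin.
- You may have sampled different layers or positions. Plot response amplitude against depth and location, then fix both in the next cohort.
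- Effective stimulation may vary with blood, dura, fibre position and expression time. Measure power daily, run an intensity series in each cell, and use one interval, say six weeks.
- Anaesthetic state may change both detection and polysynaptic recruitment. Compare baseline variance and rescore using quiet periods only.

Start by rescoring blind to animal, with equal trial counts, a fixed onset window and the same threshold applied to sham windows. If the spread shrinks when you count only early, low-jitter responses, suspect scoring or network recruitment. If amplitudes and rates follow axon density, suspect the injections.

For the next cohort, fix injection volume and rate, leave the pipette in for ten minutes, and set histological exclusions beforehand. Record a light-evoked field potential at a standard depth and power before patching, which gives each mouse an independent measure of drive. To check your onset window, apply 1 mM surface TTX during each mouse's last cell and confirm that spikes are blocked. With strong light (about 20 mW), direct EPSPs should persist in vivo without 4-AP, while indirect ones vanish.

Aim for at least six to eight mice, show each one, and fit a binomial mixed model with mouse as a random effect. If the spread persists, slices with TTX and 4-AP will help separate connectivity from recording conditions.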